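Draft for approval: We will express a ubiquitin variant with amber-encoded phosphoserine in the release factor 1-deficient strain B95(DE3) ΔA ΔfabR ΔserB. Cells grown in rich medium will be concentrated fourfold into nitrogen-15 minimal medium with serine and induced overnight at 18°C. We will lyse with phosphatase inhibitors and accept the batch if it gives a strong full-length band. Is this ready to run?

Truncation, the customary concern, is unlikely to be serious without release factor 1.

Your acceptance test, though, looks only at the finished article, and a compensating process can keep that normal while the intended one falters. Yeast that cannot divide their mitochondria still keep protein aggregates out of their buds, because the resulting mitochondrial nets trap them.

Here near-cognate tRNAs compensate, inserting ordinary residues where phosphoserine belongs. You would credit their output to the phosphoserine machinery and pass a bad batch. Dense labelling in this strain can leave up to 90% of the protein unmodified, and inhibitors cannot protect a phosphate that was never there. Please revise as follows.

1. Pilot low-density expression in unlabelled complete medium at 25, 30 and 37°C.
2. Choose by the shifted fraction on a Phos-tag gel, using an unphosphorylated control. About 80–90% at 37°C is a reasonable hope.
3. Dilute a fresh starter 1:100 into complete labelled medium, and never concentrate it.
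4. Induce at OD600 0.6–0.8 with 1 mM IPTG at the chosen temperature.
5. Accept the batch on Phos-tag and mass spectrometry results.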